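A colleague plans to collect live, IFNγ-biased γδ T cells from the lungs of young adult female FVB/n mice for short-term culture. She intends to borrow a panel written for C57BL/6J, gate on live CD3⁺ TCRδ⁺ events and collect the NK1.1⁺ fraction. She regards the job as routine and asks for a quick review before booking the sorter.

The last gate would probably enrich the wrong subset. NK1.1 staining favors CD27⁺, IFNγ-biased γδ T cells in C57BL/6J, but CD27⁻, IL-17-biased cells in FVB/n. That reversal is known from one colony, so she should check hers. She should stimulate a pilot sample and stain NK1.1, CD27, IFNγ and IL-17A together. CD27 passes if its positive cells include proportionally more IFNγ producers and fewer IL-17A producers than total γδ T cells. Although purity and recovery are not established for this replacement, a pass means she should try sorting CD27⁺ cells with no NK1.1 gate.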